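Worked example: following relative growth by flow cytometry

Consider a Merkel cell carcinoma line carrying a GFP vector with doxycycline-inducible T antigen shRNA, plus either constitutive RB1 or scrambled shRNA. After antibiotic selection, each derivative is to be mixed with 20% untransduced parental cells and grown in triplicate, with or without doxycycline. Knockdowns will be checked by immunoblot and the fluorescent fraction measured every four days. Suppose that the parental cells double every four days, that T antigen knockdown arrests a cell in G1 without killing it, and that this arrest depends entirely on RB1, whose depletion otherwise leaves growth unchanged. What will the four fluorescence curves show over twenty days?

The fluorescent fraction reports relative growth, so it changes only when the two populations multiply at different rates. Each culture starts with four green cells per parental cell. If the green cells arrest and survive while the parental cells double every four days, that ratio halves at each measurement.

Sharing medium could distort this if secreted factors rescued the arrested cells or slowed the parental ones. Rescue would have to override an RB1-dependent block inside the cell, and nothing here suggests such a signal. Erasing the decline by slowing the parental cells would require nearly arresting them too. Modest effects on growth would only alter the slope, especially with regular feeding and splitting.

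Knockdown also takes time, since existing T antigen must decay and cells past G1 will finish their cycle. That could delay the decline by roughly a few days, which is small against twenty.

You should therefore see three flat curves and one falling curve. Both derivatives without doxycycline will stay near 80%. The RB1 shRNA derivative with doxycycline will also stay near 80%, provided depletion is effective, because it cannot arrest. The scrambled derivative with doxycycline will fall from 80% to about 67%, 50%, 33%, 20% and 11% on days 4, 8, 12, 16 and 20, or slightly later with the knockdown lag. That fall reflects dilution by dividing parental cells and requires no cell death.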